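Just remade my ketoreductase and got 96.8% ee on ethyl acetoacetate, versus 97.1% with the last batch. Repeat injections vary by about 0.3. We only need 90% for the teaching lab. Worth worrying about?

No, that's a good batch. The 0.3 point difference is the same size as your injection scatter, and you're nearly seven points above what the lab needs. Go ahead and use it.

If you haven't already, run one reaction at the students' scale and timing to check conversion, since activity usually varies more between preps than ee does. Adjust the loading if needed, then freeze the enzyme in single-session aliquots.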